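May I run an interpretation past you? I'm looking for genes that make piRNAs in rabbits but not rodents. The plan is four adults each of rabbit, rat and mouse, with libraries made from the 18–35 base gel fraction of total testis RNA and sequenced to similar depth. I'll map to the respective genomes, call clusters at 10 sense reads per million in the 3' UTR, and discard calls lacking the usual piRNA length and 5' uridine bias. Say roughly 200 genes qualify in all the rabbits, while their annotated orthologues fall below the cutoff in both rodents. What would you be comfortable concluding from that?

The first thing I'd look at is how far below the cutoff the rodents fall, since 11 reads per million against 9 means little. Requiring all four rabbits to pass and both rodent species to fail makes sampling noise an unlikely explanation for 200 genes. At, say, 20 million mapped reads, your cutoff is 200 reads, so large differences will be easy to distinguish from marginal ones.

I'd also consider whether you are comparing equivalent UTRs. A truncated rodent annotation could hide real piRNAs, but mouse annotation is generally better than rabbit, and the omission would have to occur in rat too. That may remove individual genes, which you can spot by viewing downstream coverage, but it is unlikely to erase the list.

Finally, testis composition affects reads per million, because pachytene piRNAs dominate the pool. Here you have adult whole testes, prepared alike, and all three species have that dominant population. A modest scaling difference could move borderline calls, but would not turn strong sources into near-zero ones while sparing shared clusters.

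I'd be comfortable concluding that roughly 200 genes produce 3' UTR piRNAs in adult rabbit testis at levels their rat and mouse orthologues do not reach, supporting lineage differences in which genes feed the pathway. Your length and 5' uridine filters make degradation fragments an unlikely alternative. Report the fold differences, with genes near zero in both rodents as the strongest rabbit-specific cases. Distinguishing rabbit gain from rodent loss would need an outgroup, and function remains a separate question.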